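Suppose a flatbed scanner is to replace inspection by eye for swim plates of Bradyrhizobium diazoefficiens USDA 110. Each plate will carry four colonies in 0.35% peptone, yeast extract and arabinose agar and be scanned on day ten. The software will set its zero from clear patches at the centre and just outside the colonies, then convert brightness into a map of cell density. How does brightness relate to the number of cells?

Brightness combines light from the agar with light scattered by cells. Subtracting a patch therefore subtracts its cells too, and labels that density zero. Here, clear agar holds about 10⁷ CFU/ml at 4 mm outside the colonies and about 10⁸ in the enclosed centre, so the map would erase real populations.

To anchor it, disperse measured volumes of clear agar, plate tenfold dilutions, and divide colonies by the volume plated and the total dilution. Compare with an uninoculated plate treated identically. Set the scanner's zero on uninoculated agar, and assign densities to clear regions from the counts.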